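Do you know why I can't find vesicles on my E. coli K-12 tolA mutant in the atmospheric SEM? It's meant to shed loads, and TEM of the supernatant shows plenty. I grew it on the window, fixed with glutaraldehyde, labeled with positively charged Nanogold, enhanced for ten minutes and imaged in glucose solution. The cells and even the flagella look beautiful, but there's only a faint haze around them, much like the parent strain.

Most likely the vesicles lack contrast. Nanogold can outline cells and filaments while leaving vesicles indistinct, probably because they carry too little metal.

Counterstain the membranes after enhancement with a modified NCMIR stain. In a fume hood, with water washes between steps, apply 2% osmium tetroxide with 1.5% potassium ferrocyanide in cacodylate buffer (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes). Compare with a gold-only dish to confirm that it helps in E. coli.

The vesicles may also have floated away or been washed off, since atmospheric SEM only shows fine detail close to the window. To check, put 0.45 µm filtered mutant supernatant, from a batch checked by TEM, on a polylysine-coated window for 30 minutes. Add glutaraldehyde to 1% before any rinsing, then label and counterstain, alongside parent supernatant and medium alone. Distinct dots enriched in mutant supernatant but missing around counterstained cells point to retention as the problem. In that case, let washed cells shed on coated windows for an hour or two and fix the same way.

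If all three are hazy, Nanogold may be binding adsorbed medium components. Use minimal medium or vesicles pelleted and resuspended in buffer, quench with 50 mM glycine after fixing, and try two and five minutes of enhancement. Image at 20,000× or more, as many vesicles are only a few tens of nanometers across. If they still don't stand out, compare the strains by negative-stain TEM or nanoparticle tracking, normalized to culture density.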